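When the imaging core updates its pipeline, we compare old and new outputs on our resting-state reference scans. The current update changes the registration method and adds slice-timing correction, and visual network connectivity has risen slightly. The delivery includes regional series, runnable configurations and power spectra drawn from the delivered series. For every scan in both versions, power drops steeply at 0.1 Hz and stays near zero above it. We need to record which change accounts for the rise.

1. Note in the log that filtering agrees. A change list can mislead when one supposedly filtered output was never band-passed, and the gap must then be remeasured under a common filter. That fault leaves power above the cutoff. These spectra show the same cutoff in both versions, so proceed with the listed changes.

2. Fix the scans and atlas, because changing either would alter connectivity independently of the update.

3. Convert visual network correlations with z = arctanh(r), average them within each scan, and subtract old from new. This paired difference is the quantity to explain.

4. Run the old configuration with only the new registration, and then with only slice-timing correction added. Separate runs let you attribute a shift to one step.

5. Compare each shift with the full difference. If the two do not roughly sum to it, run both changes together, since processing steps can interact.

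6. Record the mean shifts with confidence intervals, largest first, so that colleagues can judge whether the update matters for their projects.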